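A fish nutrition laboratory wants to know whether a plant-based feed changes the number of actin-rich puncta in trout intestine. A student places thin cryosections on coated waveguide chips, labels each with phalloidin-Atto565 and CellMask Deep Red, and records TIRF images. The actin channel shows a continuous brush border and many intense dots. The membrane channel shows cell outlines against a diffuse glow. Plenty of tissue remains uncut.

**1. The usual analysis would count every bright dot, which risks overstating the actin. Why?**

Phalloidin paired with CellMask leaves dense deposits of actin label on waveguides. The evanescent field extends only about 150 nm and peaks at the surface, making them conspicuous. Report scattered dense dots as probable co-staining artifacts and exclude them. The brush border remains interpretable.

**2. How can the student obtain a trustworthy count?**

She should mount adjacent sections on different chips, one for phalloidin (about 1:100) and one for CellMask (1:2,000). Each needs 15 minutes at room temperature in PBS and two 5-minute washes, without shared liquid. She then counts on the phalloidin section. Substituting Atto647N would fail, as both conjugates are affected. Since support for this explanation is limited, she should compare single and combined staining under matching conditions. Deposits that persist without CellMask need another explanation.

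**3. What should she do about the glow?**

Membrane dye binds the chip itself. She should bleach through the waveguide until the off-tissue signal plateaus, then record.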